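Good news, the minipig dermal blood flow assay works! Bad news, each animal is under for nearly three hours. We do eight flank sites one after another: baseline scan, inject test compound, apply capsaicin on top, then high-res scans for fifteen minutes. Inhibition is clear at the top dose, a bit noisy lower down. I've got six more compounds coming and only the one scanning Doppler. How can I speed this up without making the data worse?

Run the sites in parallel, since most of your anaesthetic time goes on waiting for each response. Two blocks of four should take about 50 minutes, plus induction and stabilisation.

Frame four sites together and lower the resolution until a scan takes two minutes or less. Mean perfusion needs little detail, so 1 to 2 mm pixels are usually enough. Widen the pixel spacing and keep the dwell time, because a faster sweep adds noise. Take a baseline, then dose in scan order, keeping the interval from injection to capsaicin identical. If flank curvature prevents a shared image, stagger the starts by a minute and rotate through small scans at marked scanner positions.

First, downsample your existing images and drop time points to check that the inhibition estimates hold. If one plateau reading does as well as the whole curve, you could stagger all eight sites two minutes apart and take just a baseline and an endpoint. Then confirm with vehicle and your known inhibitor, checking that neighbouring flares stay separate.

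The lower doses may actually get cleaner, because temperature, blood pressure and anaesthetic depth have less time to drift. Put a vehicle site in every block, rotate dose positions between animals, and spend some of the saved time on a third block repeating the low doses.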